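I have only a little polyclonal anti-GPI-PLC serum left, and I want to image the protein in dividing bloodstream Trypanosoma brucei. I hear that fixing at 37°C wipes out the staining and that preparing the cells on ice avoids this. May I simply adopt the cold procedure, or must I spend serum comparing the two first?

Yes, adopt it now. It is established for this protein in these cells with polyclonal antibodies. Direct warm fixation loses GPI-PLC staining and Triton fails to recover it, even though the variant surface glycoprotein coat and, with detergent, tubulin still label.

Copy the entire procedure, since the handling may contribute along with the temperature. Have ice-cold buffer ready, made from pH 7.5 PBS, 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine. Add five volumes to the warm cells straight away, and collect them at 11,000 g for 2 minutes at 4°C. Resuspend in the cold buffer and add an equal volume of iced 6% paraformaldehyde for 10 minutes at 0°C.

Follow with two washes and settling on poly-lysine. The rest is at room temperature: an hour in 5% BSA with 0.1 M methylamine, overnight in your serum and an hour in secondary. No detergent is needed.

You would need a comparison only to justify warm fixation of a new target. Fix cold, and spend the spare serum on a GPI-PLC null to establish specificity.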